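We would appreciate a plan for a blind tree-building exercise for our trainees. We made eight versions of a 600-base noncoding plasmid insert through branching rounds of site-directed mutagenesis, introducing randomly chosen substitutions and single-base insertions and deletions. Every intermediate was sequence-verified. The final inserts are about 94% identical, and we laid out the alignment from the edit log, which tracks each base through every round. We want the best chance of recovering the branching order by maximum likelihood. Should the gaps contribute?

The natural approach is to model indels along with substitutions, and its weakness is that it trusts every column to contain homologous bases. When a program like ClustalW builds the alignment, it can merge unrelated positions. Even at your identity, the resulting false histories can leave the model slightly worse at topology than treating gaps as missing.

Your columns come from a verified edit log, so that source of error is absent. Go ahead and use the gaps.

1. Export the logged alignment of the eight final inserts, keeping each independent insertion in its own column.
2. Fit a single-residue indel model with your substitution model, estimating the insertion and deletion rates. Your one-base edits suit it, whereas longer edits would be counted as several events each.
3. Search for the maximum-likelihood tree, and bootstrap the columns for support.
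4. Unblind the trainees and compare their splits with the construction record.

The gaps should improve their odds, although a branch with very few edits may remain unresolved. You have no aligner to test, so realignment simulations are unnecessary.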